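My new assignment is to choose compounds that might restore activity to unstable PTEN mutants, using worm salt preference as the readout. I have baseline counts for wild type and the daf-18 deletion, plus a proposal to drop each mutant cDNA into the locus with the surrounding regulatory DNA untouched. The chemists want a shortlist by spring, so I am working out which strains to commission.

First I need a rescuing reference strain, built as daf-18 promoter, GFP::T2A, normal PTEN, unc-54 3′ UTR and retained selection cassette. The proposed version keeps the native UTR and can behave as a null even with normal PTEN fully transcribed. A compound could then repair a mutant protein and I would still discard it. Why the fuller construct works remains unsettled, so I will order it unmodified. Once it scores clearly above its matched null, toward same-day wild type, I can commission identically arranged mutants and start dosing.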